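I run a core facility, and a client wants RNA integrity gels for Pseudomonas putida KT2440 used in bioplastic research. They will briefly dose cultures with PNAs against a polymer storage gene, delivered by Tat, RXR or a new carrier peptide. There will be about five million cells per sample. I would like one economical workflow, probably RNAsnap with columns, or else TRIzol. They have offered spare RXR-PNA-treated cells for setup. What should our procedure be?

Request cells treated with every intact conjugate, targeting and scrambled, alongside untreated and free peptide controls. Passing with RXR says little about the others. In Salmonella, RNAsnap's hot formamide step leaves Tat-PNA samples with shifted 23S and 16S bands even after columns, while RXR-PNA at 5 μM and free Tat do not show this. Your species and the new carrier are unknowns.

Begin with lysozyme, which avoids that shift in Salmonella. TRIzol can under-recover RNA longer than 1,000 nucleotides.

Have the client add RNAprotect Bacteria, wait 10 minutes, and spin at 21,000 × g for 20 minutes at 4°C. Take each pellet up in 50 μL of pH 8.0 TE with 0.5 mg/mL lysozyme. Allow 5 minutes at room temperature, vortexing briefly three times. Add 175 μL RLT and 337.5 μL absolute ethanol before miRNeasy purification.

Your acceptance criterion is alignment of treated and untreated rRNA at 80 ng per lane (6% polyacrylamide, 7 M urea, SYBR Gold). Before reporting any mismatch as damage, compare two lysis methods on that culture using identical columns.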